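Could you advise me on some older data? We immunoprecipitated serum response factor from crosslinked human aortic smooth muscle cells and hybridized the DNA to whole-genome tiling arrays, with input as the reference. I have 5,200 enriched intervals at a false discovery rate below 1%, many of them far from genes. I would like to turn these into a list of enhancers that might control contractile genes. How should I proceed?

First intersect your intervals with DNase-sensitive regions from these cells, or from closely related smooth muscle cells. Keep an interval only if its most enriched 250 bp or so directly overlaps one, and assign genes from those alone.

Serum response factor binds accessible DNA. On arrays, as in sequencing, significance against input does not establish binding. Even at your threshold, a quarter or more of calls may lie in closed chromatin. Such calls are mostly distal and tend to fail independent ChIP-qPCR, so keeping them would pad precisely the enhancer list you want.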